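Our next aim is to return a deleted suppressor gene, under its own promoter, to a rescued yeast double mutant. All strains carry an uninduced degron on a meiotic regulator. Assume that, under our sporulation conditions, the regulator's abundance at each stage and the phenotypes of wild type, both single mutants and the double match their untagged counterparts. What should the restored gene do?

A tag on a regulator gives a reviewer pause, because it can deplete the protein in a way that only mutants reveal. On Ndt80, an uninduced degron removes roughly nine tenths of the protein and itself suppresses spo13Δ. Were something similar happening here, rescue could outlast the gene's return.

Your premises exclude that explanation. The protein is at its normal level, the original mutant is just as defective with the tag, and the double is just as well rescued without it. The genetics can be read normally. Proceed in the tagged strains, and expect the restored gene to bring back the original mutant's defect if its deletion caused the rescue.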